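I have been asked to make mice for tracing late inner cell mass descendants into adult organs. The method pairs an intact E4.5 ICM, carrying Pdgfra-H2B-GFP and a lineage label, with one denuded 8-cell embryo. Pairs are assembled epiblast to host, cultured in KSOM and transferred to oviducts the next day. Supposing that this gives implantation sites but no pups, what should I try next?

My first impulse would be to change recipients. But the method always buries the same side of a two-sided piece, so it always leaves the other exposed, and that other side is a finished epithelium. Such a layer can resist being overgrown, probably because a second polarised sheet cannot advance across it. A consistent assembly habit could therefore produce a consistent failure.

My exposed layer would be primitive endoderm. Presenting the epiblast feels sensible, since those are the cells I want mixed in, but it leaves endoderm sitting where the host should build trophectoderm. The ICM cannot make trophectoderm to fill the gap. These blastocysts can implant without reaching term, so implantation sites would falsely reassure me about the embryos and send me hunting for a problem in the mothers.

I should turn the ICM over, and I may as well do so from the start: endoderm touching the blastomeres, epiblast facing out. I'll identify the GFP layer under fluorescence, rotate it towards the host in M2 with 300 µg/ml phytohaemagglutinin, and nudge until it holds. After rinsing, I'll look again in the culture well in case it has rolled. Before booking recipients, I'll grow a few pairs for 48 hours and check for a continuous CDX2-positive wall, with all donor cells inside and no endoderm signal on the outside.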